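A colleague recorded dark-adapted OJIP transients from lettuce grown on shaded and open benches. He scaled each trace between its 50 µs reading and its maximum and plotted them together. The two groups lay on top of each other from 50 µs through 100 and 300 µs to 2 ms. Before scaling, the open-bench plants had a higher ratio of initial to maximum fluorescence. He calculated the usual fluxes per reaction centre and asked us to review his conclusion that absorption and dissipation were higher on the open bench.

Most people would start by comparing the standard JIP-test fluxes, and that is sound here.

Such comparisons can mislead when growth light changes how readily closed photosystem II centres share excitation with open ones. The better-connected group has a more sigmoidal early rise, and its fluxes are underestimated more. In that case each trace's fluxes need multiplying by 1 + C, where C is its curvature constant.

But C is fixed entirely by the scaled readings at 50, 100 and 300 µs and 2 ms, and these coincide between his benches. Both groups would receive the same multiplier, leaving their ratios unchanged.

He should keep TR/RC = M0/VJ, where M0 is the scaled initial slope and VJ is the scaled height at 2 ms. Trapping matches between benches, as does ET/RC = (TR/RC)(1 − VJ). The open-bench plants have a lower yield, φ = 1 − F50/Fm, which raises both ABS/RC = (TR/RC)/φ and DI/RC = ABS/RC − TR/RC. His reading follows from the traces, and he can proceed to his usual test with plants as replicates.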